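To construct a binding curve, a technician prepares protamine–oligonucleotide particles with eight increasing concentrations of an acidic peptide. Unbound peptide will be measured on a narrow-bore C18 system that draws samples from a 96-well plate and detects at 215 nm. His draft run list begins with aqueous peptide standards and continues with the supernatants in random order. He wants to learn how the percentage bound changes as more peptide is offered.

**1. Why might this run list give a misleading curve?**

Some acidic peptide can remain in the system and elute one injection later, particularly at high concentrations with little protamine. The standards contain no protamine, whereas the supernatants contain varying amounts. Losses from standards flatten the calibration and exaggerate free peptide. As a matter of arithmetic, a 10% loss from standards alone makes 25% binding look like about 17%. Dilute samples that follow concentrated ones also read high. Even reaching 98% acetonitrile may not prevent this.

**2. What should he do instead?**

He should add the same amount of protamine to everything he measures, but only after removing the particles, so that binding is undisturbed. He can start with two spins of two hours at about 21,000 g and 4 °C, moving the supernatant to a fresh tube between them.

Next he prepares four or more standard levels in water, each twice independently. Every well receives 190 µL of standard or supernatant and 10 µL of 1.5 mg/mL protamine, which adds 75 µg/mL. After confirming clarity, he runs roughly 3.5–66.5% acetonitrile over 15 minutes with 0.075% TFA, placing standards at both ends of the series. He calibrates on pre-spike concentrations so that dilution cancels, then calculates percent bound as 100 × (1 − unbound/total).

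**3. How can he tell whether it works?**

The support is qualitative, from a single peptide and system, so he needs his own checks. He injects the highest standard with and without protamine, following each with a protamine-only blank. Peptide should be negligible in the blank after the spiked standard. Peak area should also hold steady from the spike level to the highest total protamine expected. Continued carry-over or rising area calls for a larger spike. Finally, he checks recovery of peptide added to a real supernatant.

Coelution or turbidity makes the spike unsuitable. For precipitation, he can try acidifying standards and separated supernatants before spiking, then revalidate.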